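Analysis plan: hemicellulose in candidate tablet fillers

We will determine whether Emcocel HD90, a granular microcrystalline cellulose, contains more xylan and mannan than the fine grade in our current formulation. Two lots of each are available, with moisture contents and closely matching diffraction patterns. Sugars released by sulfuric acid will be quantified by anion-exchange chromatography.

Ball-mill and dry the HD90, then swell it in 72% acid for four hours at room temperature before dilution and autoclaving. Despite matching crystallinity, this coarse, agglomerated grade can resist the customary hour, depressing glucose and exaggerating hemicellulose's share. Longer swelling should release considerably more glucose without noticeably costing xylose or mannose. Support for this duration is limited, so run both grades at one and four hours, treating falling xylose as degradation. Express polymers per weighed dry mass and state the unrecovered fraction, which may still be around 6–7%.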